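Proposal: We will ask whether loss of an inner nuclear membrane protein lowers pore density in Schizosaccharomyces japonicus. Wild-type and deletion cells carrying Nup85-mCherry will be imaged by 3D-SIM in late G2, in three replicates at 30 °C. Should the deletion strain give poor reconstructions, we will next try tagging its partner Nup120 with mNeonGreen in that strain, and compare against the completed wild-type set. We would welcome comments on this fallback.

Review: The fallback replaces the reporter in one arm while keeping the old reference in the other. A baseline is a measurement made with a particular label, and it may shift when the label does. Carrying it over turns that shift into an apparent effect.

In S. pombe, different tagged nucleoporins yield consistently different 3D-SIM pore counts. This is unexplained, and choosing subcomplex partners or matching their brightness doesn't make the numbers interchangeable. I can only suspect the same in S. japonicus, but the proposed change of color also alters resolution. A higher count with the new tag could erase a real defect. A lower one could be announced as the predicted phenotype, or blamed on a faulty tag, with neither demonstrated.

Trying another marker is reasonable, provided that it goes into both genotypes. Please budget for a Nup120-mNeonGreen wild type, and establish its baseline over independent replicates with the Nup85-mCherry wild type imaged alongside. That should give the direction and size of any offset in this species. Then include the new wild type in every deletion experiment, at the same cell cycle stage, and divide each density by that control's mean. Any usable mCherry data should be normalized to their own controls and compared with the new results only as mutant-to-wild-type ratios.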